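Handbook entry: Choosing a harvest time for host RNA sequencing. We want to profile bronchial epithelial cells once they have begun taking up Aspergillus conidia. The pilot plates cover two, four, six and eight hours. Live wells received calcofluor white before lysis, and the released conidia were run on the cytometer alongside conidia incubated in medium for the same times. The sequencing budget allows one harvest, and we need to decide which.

Most people would pick the first time when calcofluor-dim conidia predominate. That risks sequencing cells that have engulfed almost nothing, because conidia can stain weakly while still outside epithelial cells. Time-matched, cell-free controls miss this effect.

1. Repeat the pilot with conidia labeled beforehand and serum held constant, so that the dye only locates them.
2. Fix wells at every candidate time and apply fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes) to outline the cells.
3. Collect confocal z-stacks through the whole cell depth, since single planes make surface conidia look internal.
4. Score conidia as internal only when orthogonal views show them fully enclosed. Count 100–200 cell-associated conidia per well, in three wells in each of three independent experiments, to capture variation.
5. Calculate 100 × internal / (internal + surface-bound). This describes cell-associated conidia, since washing removes much of the inoculum.
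6. Choose the harvest from this curve, because timing may differ between cell lines. If most conidia remain outside even then, describe the expression data as a response to exposure.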